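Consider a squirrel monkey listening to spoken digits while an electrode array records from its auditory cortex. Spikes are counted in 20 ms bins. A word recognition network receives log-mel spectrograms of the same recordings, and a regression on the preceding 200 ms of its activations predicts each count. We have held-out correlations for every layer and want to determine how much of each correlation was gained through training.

Begin with the source of the correlation. The sound drives the spikes and also determines the spectrogram x. A layer computes h = f(Wx + b), so it can reformat or discard information in x, but cannot add any. Its score depends on how much relevant information survives in a form the regression can use.

At default initialization, W is usually small and full rank. Multiplication by W then loses little, and the activation function f passes on much of the variation. If f is roughly linear over this range and the layer is wide enough, regression can approximately undo the mixing. Hence an early untrained layer's score, U, should be near the score X obtained from x directly.

Training typically enlarges the weights while organizing them, giving a score T. Permuting them keeps their size but removes their organization. This probably pushes units into saturation, where different sounds yield nearly identical outputs. Regression cannot recover those distinctions, so the permuted score P can fall below both U and X.

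Adding and subtracting U gives

T − P = (T − U) + (U − P).

Training starts from the state that scores U, so only T − U measures its benefit. The procedure follows from this.

1. Obtain U by averaging scores over several default initializations, with the same fixed preprocessing and no trained weights or normalization statistics.

2. Obtain X using the same regression and 200 ms history.

3. Verify that U is close to X in early layers. If it is far lower, examine the control for saturated or silent units.

4. Select a strong acoustic baseline on validation data, including log-mel and cochleagram candidates, since x may not be the best representation.

5. Report T − U alongside that baseline.

The decomposition is exact, but saturation remains a proposed explanation, and direct comparisons are scarce. The term U − P depends on the stimuli and may vary with activation functions and normalization, so measure it on your recordings. If it is near zero, either control supports the same conclusion.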